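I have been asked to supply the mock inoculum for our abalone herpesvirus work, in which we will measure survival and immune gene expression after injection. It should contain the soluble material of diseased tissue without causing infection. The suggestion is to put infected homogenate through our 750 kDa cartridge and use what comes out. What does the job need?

It needs evidence of clearance. Around a twentieth of oyster herpesvirus genomes can cross this grade of membrane, and that still kills injected oysters. My own suspicion is that uneven pores are responsible. Abalone may respond differently, but I can't count on that.

I'll try a 500 kDa cartridge after the 750, starting from undiluted homogenate. With volumes matched, qPCR of feed, retentate and permeate will give the dose remaining. Then I'll inject susceptible abalone with permeate, feed or seawater, follow survival and test survivors by qPCR. I'll hand over the mock once its recipients prove uninfected while the feed infects.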